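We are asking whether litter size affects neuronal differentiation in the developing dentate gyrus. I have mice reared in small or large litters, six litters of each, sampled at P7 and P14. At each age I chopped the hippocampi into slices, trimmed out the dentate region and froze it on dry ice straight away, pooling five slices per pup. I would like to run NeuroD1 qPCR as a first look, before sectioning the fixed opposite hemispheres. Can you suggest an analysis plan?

The standard first look is to measure NeuroD1 mRNA, and that has a known weakness in slices maintained in culture. There, the bulk signal can persist for two weeks while granule cell production largely disappears. Your slices went directly onto dry ice, so their RNA reflects expression in the pup and that culture problem does not apply. Go ahead with NeuroD1.

1. Extract RNA in batches that mix both rearing groups and both ages. Check its quality, remove genomic DNA, and reverse-transcribe equal amounts.

2. Confirm that the primers give a single product and amplify with close to 100% efficiency. Check that your reference gene is stable across age and litter size.

3. Run technical replicates with no-template and no-reverse-transcriptase controls, spreading the groups evenly over the plates.

4. Average the replicate wells and obtain each pup's ΔCt by taking the reference Ct away from the NeuroD1 Ct. Then average pups within each litter at each age. The litter is your experimental unit, because littermates share the rearing condition.

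5. Compare the groups on the ΔCt scale, allowing for repeated sampling if the same litters supplied both ages. For display, use 100 × 2^−(ΔCt − mean small-litter ΔCt at that age), which gives expression as a percentage of the age-matched comparison group. Include confidence intervals.

6. Section the opposite hemispheres as you intended, and count NeuroD1-positive nuclei at matched dentate levels with the groups concealed. As with any bulk measurement, this helps distinguish a change in cell number from a change in expression per cell.

Report the qPCR as relative dentate NeuroD1 expression, a reasonable initial indicator of neuronal differentiation in this tissue. You have no need to replace the marker or collect a different set of samples.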